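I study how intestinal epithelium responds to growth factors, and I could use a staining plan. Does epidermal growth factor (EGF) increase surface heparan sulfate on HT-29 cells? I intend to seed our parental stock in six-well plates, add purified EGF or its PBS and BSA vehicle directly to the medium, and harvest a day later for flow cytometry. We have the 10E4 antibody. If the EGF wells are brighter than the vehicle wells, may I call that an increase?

Yes, vehicle is the right baseline here. A matched control becomes misleading when cells are transfected with polyethylenimine (PEI). That reagent lowers surface heparan sulfate staining in human HEK293T cells, so an expressed protein can look better than mock merely by offsetting the loss. You are adding purified protein to the medium of parental cells. Nothing is transfected, and no PEI is present to depress the control.

Carry out the experiment in the usual way.

1. Seed the wells at equal density. Add EGF to the test wells and the same volume of vehicle to the controls, and incubate for the day you have planned.

2. Harvest both groups together with a nonenzymatic dissociation buffer. Pipette gently to obtain single cells, wash, and suspend equal numbers in cold PBS containing 1% BSA.

3. Reserve a portion of each condition as its secondary-only control. To the remainder, add 10E4 at 10 μg/mL and leave the tubes for 30 minutes at 4 °C.

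4. Wash away unbound antibody and stain all tubes with FITC anti-mouse IgM, keeping them cold and dark. Wash again and add your usual viability dye.

5. Record at least 20,000 viable single cells per sample, with the same cytometer settings throughout.

6. Subtract each condition's secondary-only median from its stained median. Divide the corrected EGF value by the corrected vehicle value to obtain the fold change.

7. Repeat with independently seeded cultures, counting each experiment as one replicate and pairing the conditions by day.

Plot the paired values and give the average fold change with its confidence interval. If EGF reproducibly exceeds vehicle, report that it increases surface heparan sulfate staining on HT-29 cells at your chosen dose and time.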